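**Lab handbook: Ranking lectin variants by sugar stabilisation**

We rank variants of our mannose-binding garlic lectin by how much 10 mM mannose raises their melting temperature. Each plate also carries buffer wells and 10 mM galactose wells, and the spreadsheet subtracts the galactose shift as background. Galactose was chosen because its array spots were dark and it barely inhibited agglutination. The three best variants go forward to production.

1. Hold the subtraction. Arrays miss pockets that bury the anomeric hydroxyl, and inhibition reports only on cell-binding sites. Galactose could bind elsewhere as tightly as mannose binds.
2. Measure both free sugars and alternative controls by isothermal titration calorimetry, which needs no tether or reporter. Repeat flat titrations at another temperature, since binding can produce little heat.
3. Choose a control with negligible occupancy, [sugar]/(Kd + [sugar]), at 10 mM. A Kd of 1 mM means about 90% occupancy.
4. Only then rank the variants, because subtracting a binder would probably understate stabilisation.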